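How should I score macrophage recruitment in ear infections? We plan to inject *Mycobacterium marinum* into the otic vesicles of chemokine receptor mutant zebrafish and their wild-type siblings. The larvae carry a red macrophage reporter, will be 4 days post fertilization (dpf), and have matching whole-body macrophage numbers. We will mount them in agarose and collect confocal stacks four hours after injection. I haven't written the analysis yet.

Best answer: Most people would first ask whether the mutant simply has fewer macrophages, but your matching totals dispose of that.

The open decision is where a cell must be to count as having arrived. An anatomical outline is tempting because everyone draws it alike. However, travelling to a compartment and getting into it are separate events, and when entry is poor, responding cells pile up just beyond the line.

Your obvious outline is the vesicle wall, and its usefulness depends on age. Interior counts work at 3 dpf, whereas at 4 dpf macrophages enter less readily and collect around the ear. This comes from qualitative imaging, so neither the size of the shortfall nor its cause is established. Both your genotypes could have nearly empty ears, and you could miss a real defect.

At 4 dpf, therefore, score the vesicle plus a surrounding band, and make your stacks large enough to hold both. There is no validated width, so run a pilot with infected and mock-injected wild types. Plot macrophage density against distance from the wall, end the band where the curves meet, and fix that width before comparing genotypes. Record interior and band counts separately, using their sum as the main outcome. For each genotype, subtract the mean mock count from the mean infected count. If you would rather count only the interior, inject at 3 dpf.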